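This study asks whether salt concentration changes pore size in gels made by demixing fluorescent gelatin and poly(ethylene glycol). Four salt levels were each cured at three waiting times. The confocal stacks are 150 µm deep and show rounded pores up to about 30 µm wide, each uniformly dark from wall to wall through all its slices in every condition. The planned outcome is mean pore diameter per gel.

Use ordinary local thickness on the segmented pores, with no editing of the mask. Distance-based diameters come out too small when coarsening leaves droplets of labelled matrix inside pores, because each droplet counts as a wall. Here the interiors are dark throughout in every condition, so the nearest matrix voxel belongs to a true wall and nothing needs filling. We will correct intensity loss with depth, segment all stacks alike, and report calibrated mean local thickness as the volume-weighted mean diameter, comparing salt levels at each waiting time.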